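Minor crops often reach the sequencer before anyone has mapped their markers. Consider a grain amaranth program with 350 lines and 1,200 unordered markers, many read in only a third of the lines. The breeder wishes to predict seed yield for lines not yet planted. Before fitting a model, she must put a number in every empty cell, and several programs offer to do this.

The natural test is to hide known calls and see which program restores them. In data this sparse, all may score a median R² near zero, suggesting that marker means are just as good. That conclusion does not follow. Yield prediction combines evidence of relatedness from all markers, and signals too slight to notice singly may be useful together. Indeed, the benefit over means tends to grow as missingness rises toward 70%, even while recovery deteriorates.

The proper test uses the trait. Make one mean-filled table and another by iterative random forest regression, in which each marker's gaps are repeatedly predicted from the other markers. Expectation maximization is a faster alternative. Include all lines, omit yields, and leave the estimates continuous. Then divide the phenotyped lines into folds, predict each fold from the others by ridge regression, and correlate predicted with observed yield. Repeat with fresh splits, always shared between tables, and adopt the table that does best within subpopulations. Evidence outside the major cereals is thin, so repeat this check for every trait.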